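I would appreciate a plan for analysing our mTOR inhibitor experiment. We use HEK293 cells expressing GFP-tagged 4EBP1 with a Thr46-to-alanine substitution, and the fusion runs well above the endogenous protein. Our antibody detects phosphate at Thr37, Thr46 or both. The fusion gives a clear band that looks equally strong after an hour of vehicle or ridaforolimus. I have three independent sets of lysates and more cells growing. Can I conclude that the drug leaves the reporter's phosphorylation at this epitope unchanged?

The alanine at position 46 settles the choice of assay, because it leaves your reporter with only one of the two phosphosites this antibody reads. On wild-type 4EBP1, a molecule can go from two phosphates to one and remain visible, so a steady band may conceal inhibition. Resolving that requires capturing the digested peptide and measuring each form by mass against an isotope-labelled partner. Your reporter cannot carry both phosphates, and losing the one on Thr37 removes its signal. A standard quantitative Western will therefore answer your question.

1. Prepare a control lysate from cells treated with an ATP-competitive mTOR inhibitor such as Torin 1. Also treat an aliquot of vehicle lysate with phosphatase to confirm that the band depends on phosphorylation.
2. Measure protein concentrations and use serial dilutions to choose a load within the linear range.
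3. Load equal amounts, keeping each vehicle and drug pair on one gel, and check the transfer with a total-protein stain.
4. Probe with the phospho-antibody and with anti-GFP, using separate fluorescence channels or duplicate blots.
5. Blot for phospho-S6K Thr389 and total S6K to verify that ridaforolimus reached its pathway.
6. Measure the fusion band, including any closely shifted species, and subtract local background. Leave the endogenous bands out of the measurement.
7. Calculate fold change as (phospho/GFP with drug) ÷ (phospho/GFP with vehicle) for each experiment, and present the individual values with their uncertainty.

If the controls work and the fold changes remain close to one, accept the straightforward reading that ridaforolimus did not detectably lower Thr37 phosphorylation on this reporter at the tested dose and time. Name the substitution in the figure legend and restrict the claim to the construct, since the wild-type protein may behave differently.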